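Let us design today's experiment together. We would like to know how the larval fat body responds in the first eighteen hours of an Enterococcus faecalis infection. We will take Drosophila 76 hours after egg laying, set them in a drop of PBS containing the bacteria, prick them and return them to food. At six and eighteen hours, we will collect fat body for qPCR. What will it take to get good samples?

Above all, the fat body has to stay inside the animal. Prick a larva of this age in PBS, and its gut and fat body can burst through the opening. There goes your sample.

When that happens, reach first for mineral oil. It may keep the organs in, although nobody knows why it would. Dip the intact larva in the bacterial suspension, lift it into oil, and only then prick the side of abdominal segment 7 or 8. Give every group ten minutes in oil on ice before feeding. Throw out animals with tissue showing, and collect wounded ones only if they have a dark clot. At both times you will also want unwounded and sterile wound controls, since injury itself shifts fat body transcripts.

To choose our medium, one of you will prick about 30 larvae in each, taking oil and PBS in turn with identical needle, site and chilling. Tally extrusions today and clotted survivors tomorrow. If neither works, we fix depth and handling. If both work, PBS stays. If oil leaves clearly more intact survivors, we all use oil.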